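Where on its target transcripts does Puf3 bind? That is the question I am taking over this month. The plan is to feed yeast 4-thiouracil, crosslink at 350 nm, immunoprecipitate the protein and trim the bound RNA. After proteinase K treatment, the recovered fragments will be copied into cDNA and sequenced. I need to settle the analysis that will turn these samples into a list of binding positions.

Does the extra phosphate on crosslinked 4-thiouridine matter to me? It matters when yeast peptides are identified by mass after nuclease P1 and TiO₂. There the two-phosphate adduct leads the identifications, and a search limited to the monophosphate overlooks it.

My positions will come from cDNA reads, though. I never assign a peptide mass, so there is no adduct list to get wrong. Crosslinked 4-thiouridine shows up as T-to-C changes after reverse transcription, and the standard analysis uses exactly that.

I'll trim adapters, align to the yeast genome with enough mismatch tolerance to retain converted reads, and collapse duplicates using molecular barcodes. Next I'll group overlapping reads and find positions where T-to-C changes exceed background. A labelled, unirradiated RNA library will help me exclude strain variants and conversions unrelated to crosslinking, while a control immunoprecipitation will flag nonspecific RNA. As a check, I'll look for the known Puf3 motif in the 3′ untranslated regions of mRNAs encoding mitochondrial proteins.

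I will go ahead with ordinary conversion-based calling and report the sites that replicate.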